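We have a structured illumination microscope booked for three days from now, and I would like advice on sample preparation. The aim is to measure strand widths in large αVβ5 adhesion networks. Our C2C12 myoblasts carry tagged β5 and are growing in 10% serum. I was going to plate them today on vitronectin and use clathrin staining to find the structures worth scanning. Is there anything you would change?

Such images depend on cells first building networks, which takes about ten days on vitronectin but one to three on fibrillar collagen I. Spread cold, neutralized collagen very thinly, polymerize it for 30 minutes at 37 °C, and seed today with serum. Measure interconnected strands containing both β5 and stonin1. They are mostly clathrin-free, so searching by clathrin would miss much of each network. Record plaques separately. The timing advantage has not been rigorously quantified, so inspect spare coverslips of both coatings at 24, 48 and 72 hours.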